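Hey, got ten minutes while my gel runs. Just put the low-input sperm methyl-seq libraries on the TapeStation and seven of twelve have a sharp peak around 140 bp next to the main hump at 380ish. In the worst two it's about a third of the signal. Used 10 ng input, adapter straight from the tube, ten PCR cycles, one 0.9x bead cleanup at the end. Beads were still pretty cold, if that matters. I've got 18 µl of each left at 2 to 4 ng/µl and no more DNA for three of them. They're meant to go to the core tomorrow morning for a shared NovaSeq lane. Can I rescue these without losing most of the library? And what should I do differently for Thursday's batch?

Yes, these should be rescuable. The 140 bp peak is almost certainly adapter dimer, and another bead cleanup should remove most of it while keeping roughly 70 to 80% of your library. Do all seven, since dimers cluster preferentially on a NovaSeq.

Warm the beads for 30 minutes and vortex well. Bring each library to 50 µl with 10 mM Tris, add 40 µl beads (0.8x), and bind for five minutes. Wash twice with fresh 80% ethanol, dry only until the shine goes, and elute in 15 µl. Keep the supernatants, so you can recover anything lost by adding more beads. Try a replaceable library before your three precious ones.

Then rerun the TapeStation and Qubit. Aim for under about 1% dimer, but ask the core today for their limit and minimum volume. At 380 bp, 1 ng/µl is about 4 nM, so you probably have room. The worst two may need a second round. If they're getting thin, pool them by the molarity of the main peak and clean the pool. If yield ends up too low, do three or four PCR cycles with P5/P7 primers once the dimer is gone, then clean again.

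The likeliest cause is too much adapter for 10 ng. For Thursday, check your kit's low-input guidance. If it allows dilution, start around 1:10, ideally comparing 1:5 and 1:20 on spare DNA. Some kits, including EM-seq, expect undiluted adapter at that input, in which case focus on cleanup. Clean up after ligation if you aren't already, and plan on two 0.8x to 0.9x rounds after PCR. Ten cycles is reasonable, and the cold beads were probably a minor factor.

If the worst dimers came with the lowest yields, recheck those inputs by Qubit where you can. Sperm needs DTT or another reducing agent to lyse fully, so you may have had less than 10 ng.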